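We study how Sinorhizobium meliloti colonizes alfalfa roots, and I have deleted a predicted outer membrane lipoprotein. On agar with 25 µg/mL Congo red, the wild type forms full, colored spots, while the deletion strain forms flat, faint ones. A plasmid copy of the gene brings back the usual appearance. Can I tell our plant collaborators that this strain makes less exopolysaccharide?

Not yet. That much Congo red can inhibit cells with a damaged envelope, leaving less material to stain. Your plasmid would restore dye tolerance too, so the rescue fits either explanation.

Plate tenfold dilutions of each strain with and without dye, in triplicate. Divide colony-forming units per mL with dye by those without. Separately, stain with calcofluor white and trypan blue at doses allowing comparable growth, including a known nonproducer.

A ratio below the wild type's with normal staining indicates dye sensitivity. Report less exopolysaccharide if both independent stains are weaker despite comparable growth.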